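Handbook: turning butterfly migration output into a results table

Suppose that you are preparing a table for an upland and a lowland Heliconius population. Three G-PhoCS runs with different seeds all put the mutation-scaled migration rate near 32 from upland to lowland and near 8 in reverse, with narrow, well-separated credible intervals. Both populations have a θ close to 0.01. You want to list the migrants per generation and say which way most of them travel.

1. Convert the rates before judging their size, because they are scaled by mutation. Effective migrants per generation, Nm, equal the rate times the recipient's θ, divided by 4. Flow into the lowland population is 32 × 0.01 / 4 = 0.08, and flow into the upland population is 8 × 0.01 / 4 = 0.02.
2. See where those values fall. Heliconius runs stop agreeing on the amount and direction of migration when Nm rises past roughly 1. Although 32 and 8 look large, both convert to less than a tenth of that level.
3. Note that the seeds give the same answer. At such low migration, this is enough to read the posterior normally, with no additional simulations of direction.
4. Apply the conversion to each posterior sample to obtain credible intervals for Nm, so that they carry the uncertainty in both the rate and θ.
5. Enter 0.08 and 0.02 in the table with their intervals, and state that migration is mainly from the upland into the lowland population.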